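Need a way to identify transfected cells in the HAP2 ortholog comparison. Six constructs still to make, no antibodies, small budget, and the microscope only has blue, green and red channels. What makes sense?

I'd clone all six untagged and alone on their transcripts in one backbone, and co-transfect a nuclear GFP plasmid such as H2B-GFP. That cheaply marks transfected cells and makes nuclei easy to count. Use about one part marker to four parts HAP2, treat every ortholog identically, and check that weak ones fuse as well with the marker as without.

An IRES-GFP vector is tempting, but it can make a weak fusogen look inactive even in green cells. Whether HAP2 is affected is uncertain, so retest any existing IRES negatives without the cassette.

Use Hoechst in blue, and keep red for a membrane stain or a second population in content mixing. Run empty vector and a known fusogen as controls.

GFP doesn't prove that HAP2 is expressed. For orthologs that stay negative, a C-terminal HA or FLAG version and one borrowed antibody could help reveal poor expression. Keep these separate, since even small tags can impair fusogens.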